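A lead acetate strip blackens when a culture releases hydrogen sulfide, and this separates two types of the cattle bacterium *Campylobacter fetus*. Some slow producers leave it white at the standard three-day reading, darken it by day five, and meanwhile get labelled non-producers.

Similarly, synapses in brain slices from old rats seem hard to weaken by stimulation four hours after cutting, yet respond almost like younger ones at six. In both cases, a deadline suited to quick responders makes lateness look like inability.

**Exercise**

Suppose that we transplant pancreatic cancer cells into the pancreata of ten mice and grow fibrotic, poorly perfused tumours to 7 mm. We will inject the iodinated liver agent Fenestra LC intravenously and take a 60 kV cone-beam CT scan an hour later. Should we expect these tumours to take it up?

**Solution**

A poorly supplied target is being judged once, early, when slow accumulation and none look alike. The tumour corresponds to the sluggish culture or aged slice, and the scan to the premature reading. Expect little enhancement at one hour, which could be misreported as exclusion.

Spontaneous pancreatic tumours in KPC mice, despite dense stroma, accumulate Fenestra LC by an unknown mechanism. They are patchily bright at 24 hours, in places matching liver, and remain detectable at six days. For transplants, this is only grounds for suspicion. Rescan a few ultrasound-confirmed tumours at 24 hours, then scan them excised beside liver, spleen and kidney. True uptake should appear as patches brighter than kidney.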